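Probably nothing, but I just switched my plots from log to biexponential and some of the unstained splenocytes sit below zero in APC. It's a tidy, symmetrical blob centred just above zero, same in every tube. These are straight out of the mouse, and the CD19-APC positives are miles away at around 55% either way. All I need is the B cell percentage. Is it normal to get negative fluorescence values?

Yes, it's completely normal, and your B cell percentage is fine. The cytometer subtracts a baseline from each measurement, so cells with almost no APC signal scatter on either side of zero through ordinary measurement noise. Compensation, if applied, can widen that spread. A log axis can't display zero or negative numbers and piles those events against the edge, whereas biexponential shows where they were all along.

A symmetrical blob centred just above zero is just what unstained cells should look like, and 55% is typical for mouse spleen. Keep the biexponential display, gate your live single cells as usual, put the CD19 gate in the gap, and report that number.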